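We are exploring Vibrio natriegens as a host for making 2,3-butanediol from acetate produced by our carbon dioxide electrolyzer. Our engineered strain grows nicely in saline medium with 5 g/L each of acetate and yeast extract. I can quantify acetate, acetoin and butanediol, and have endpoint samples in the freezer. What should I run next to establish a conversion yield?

Run acetate-free controls, and plan to replace the extract. It can sustain growth while almost no product comes from acetate, which a control exposes but cannot cure.

Try defined saline medium with vitamins and a single 0.9 g/L dose of aspartate. Calculate yield as the difference in acetoin plus butanediol between cultures with and without acetate, divided by acetate used.

This advice comes from E. coli, where hosts lacking ldhA and adhE are preferable even aerobically. For Vibrio, test the corresponding deletions and titrate aspartate from zero before relying on either.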